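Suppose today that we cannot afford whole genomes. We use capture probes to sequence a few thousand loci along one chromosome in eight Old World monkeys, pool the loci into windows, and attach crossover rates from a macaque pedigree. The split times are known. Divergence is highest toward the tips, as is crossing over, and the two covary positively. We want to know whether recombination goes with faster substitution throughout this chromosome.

Recompute each pair's covariance using only the middle half. You might expect mere flattening, but the sign can reverse, because fast, highly recombining tips can outweigh everything between them. Now plot covariance against split time. The slope estimates twice the covariance of substitution rate with recombination. If interior values are negative and falling, substitution there is slower where recombination is higher, which suggests more efficient purifying selection without proving it. Report both versions. Findings differ among labs, so move your cutoff and see whether your own sign holds.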